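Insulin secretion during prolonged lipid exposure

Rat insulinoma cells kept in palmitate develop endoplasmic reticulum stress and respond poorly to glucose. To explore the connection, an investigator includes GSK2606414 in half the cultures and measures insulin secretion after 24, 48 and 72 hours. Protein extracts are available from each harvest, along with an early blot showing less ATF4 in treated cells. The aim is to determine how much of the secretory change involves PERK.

An early fall in ATF4 says little about an inhibitor's selectivity two days later. In Zika-infected A549 cells, GSK2606414 leaves IRE1α phosphorylation intact at 24 hours and then partially reduces it. This rests on one cell system and could reflect either crosstalk or off-target action, so the response of insulinoma cells must be determined directly.

At each harvest, blot control and palmitate cultures, with and without inhibitor, for PERK, phospho-IRE1α, total IRE1α and a loading control. Run thapsigargin controls with and without inhibitor too. Disappearance of the slower PERK band establishes inhibition. For IRE1α, let R be phosphorylated over total signal, so that percent inhibition equals 100 × (1 − R with inhibitor / R with vehicle). Analyze paired log ratios from three or more independent experiments, watching for changes in total protein. The sensors must be read directly because their phosphorylation can outlast ATF4 and XBP1 splicing.

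Wherever IRE1α shifts, run a dose series and read both sensors. If no concentration separates them, report both effects and reassess secretion using PERK depletion or a chemically unrelated inhibitor.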